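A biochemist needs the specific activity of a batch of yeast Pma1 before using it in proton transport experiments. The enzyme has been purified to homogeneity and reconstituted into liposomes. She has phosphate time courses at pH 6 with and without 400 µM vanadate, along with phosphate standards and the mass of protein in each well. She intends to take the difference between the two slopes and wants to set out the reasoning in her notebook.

Phosphate released in a well is the sum of contributions from every source present. Let P be the Pma1 rate, B the rate of other ATPases sensitive to both vanadate and oligomycin, and C the rate insensitive to either, including spontaneous ATP hydrolysis.

The uninhibited rate is T = P + B + C. With vanadate it is V = C, so T − V = P + B.

In crude membranes, B can account for that whole difference. Glucose starvation lowers P by roughly 80%, frozen storage lowers it by roughly half even in glycerol, and the combination can bury it in noise. Such work needs fresh membranes and an oligomycin rate, O = P + C, which gives P = (T − V) − (T − O).

Here the enzyme is homogeneous, so there are no other ATPases and B = 0. The expression reduces to P = T − V, exactly as she intended. She should subtract the slopes over their linear range, in nmol/min, and divide by the milligrams of protein per well. No oligomycin correction is needed.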